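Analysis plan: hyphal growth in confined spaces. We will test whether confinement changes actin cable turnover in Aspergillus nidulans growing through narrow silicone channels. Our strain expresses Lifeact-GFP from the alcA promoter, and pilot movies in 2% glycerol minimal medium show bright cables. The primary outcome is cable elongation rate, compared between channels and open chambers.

Pilot movies will be excluded, because glycerol derepresses alcA enough for Lifeact to stabilize cables and slow elongation about sixfold. We will instead grow and image hyphae in minimal medium containing 2% threonine plus 0.01% glucose. This inducer and repressor mixture lowers expression and largely restores turnover while leaving cables visible. Rates will be calculated as length gained divided by elapsed time. Because support for the recipe is limited, we will validate it in both chamber types against a separate alcA-driven GFP-tropomyosin strain grown on 2% glycerol, which suits that marker.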